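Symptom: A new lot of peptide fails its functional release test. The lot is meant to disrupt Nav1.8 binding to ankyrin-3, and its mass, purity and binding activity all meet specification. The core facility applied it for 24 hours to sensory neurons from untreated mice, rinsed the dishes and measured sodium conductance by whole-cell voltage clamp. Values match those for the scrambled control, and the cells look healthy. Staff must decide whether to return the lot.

Likely cause: The test used resting neurons, whose conductance depends little on this interaction. Good and bad lots both read as inactive, however many cells are patched.

Remedy:

1. Repeat the day-long exposure to the lot and its scrambled control at a nontoxic concentration.
2. Add 250 µM 8-Br-cAMP for the final 30 minutes at 37°C, then patch at once. Time each dish separately so that delays are equal.
3. Include unstimulated dishes, and verify that cAMP increases conductance in the scrambled group. The supporting evidence is narrow, so establish this in your own mouse cultures.
4. Compare tetrodotoxin-resistant conductance between the stimulated groups, adjusting for culture.

Decision: Release the lot if the confidence interval shows a reduction. Do not demand the full expected effect, since about half of good lots would miss it by chance. Return the lot only if sensitization worked and the interval excludes a minimum effect chosen beforehand. Otherwise, retest. If conductance also falls in resting dishes, investigate toxicity or direct channel block.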